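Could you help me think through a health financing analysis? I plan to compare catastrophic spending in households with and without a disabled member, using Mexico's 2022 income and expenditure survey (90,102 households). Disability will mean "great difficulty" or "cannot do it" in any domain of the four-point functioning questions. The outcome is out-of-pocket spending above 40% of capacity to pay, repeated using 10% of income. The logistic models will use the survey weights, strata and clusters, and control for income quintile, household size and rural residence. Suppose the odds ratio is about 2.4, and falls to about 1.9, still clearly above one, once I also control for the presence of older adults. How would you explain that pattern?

Let's start with what our outcome responds to: health payments divided by resources. A household crosses the threshold by paying more or having less, and disability can do both. Old age does both too, through chronic illness and retirement, and it also makes disability much more common. So even if disability had no effect, we could see an odds ratio above one until we accounted for age.

Could our definition be creating the association? Counting mild difficulties would generally dilute the contrast by adding households with few extra costs, although it could also sweep in more older people. But we require great difficulty or inability, the conventional strict cutoff, and leave milder cases in the comparison group. That is more likely to narrow the gap than inflate it.

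Could leftover age differences explain the rest? Our indicator treats a 66-year-old and a 90-year-old alike, so some confounding probably remains. However, the main age split removed only about a quarter of the log odds ratio, from 0.88 to 0.64. Finer age differences would have to remove nearly three times as much again, which is unlikely, and we can check by using the oldest member's age.

We would therefore read this as partial confounding by age. Households with a disabled member more often include older adults, who bring their own costs. Among households alike in that respect and in income, size and residence, disability is still associated with about 1.9 times the odds of catastrophic spending. That is a substantial adjusted association, though it does not separate disability from the illnesses that accompany it.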